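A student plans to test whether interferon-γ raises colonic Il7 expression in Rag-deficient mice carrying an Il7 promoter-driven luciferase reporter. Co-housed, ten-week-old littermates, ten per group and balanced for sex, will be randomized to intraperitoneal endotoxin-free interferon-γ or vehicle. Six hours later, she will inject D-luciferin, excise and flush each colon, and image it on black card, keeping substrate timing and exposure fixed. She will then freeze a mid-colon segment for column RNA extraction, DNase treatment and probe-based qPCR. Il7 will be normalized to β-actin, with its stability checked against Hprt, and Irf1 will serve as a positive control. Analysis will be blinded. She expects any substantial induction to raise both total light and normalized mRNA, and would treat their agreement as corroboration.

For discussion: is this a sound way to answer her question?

Six hours must be long enough for the reporter to accumulate, yet short enough for the transcript to remain elevated. Interferon-γ activates STAT1 within minutes, and IRF1-dependent transcription can follow within roughly one to three hours. Firefly luciferase has a cellular half-life of roughly three hours, so a sustained increase in synthesis should produce half or more of its eventual effect by collection. Injected cytokine clears over hours, but downstream transcription outlasts it. A substantial response should therefore appear in both measurements, though their fold changes may differ.

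Substrate exhaustion is unlikely. A customary luciferin dose of roughly 3 mg supplies about 10 µmol, vastly more than the reporter consumes during imaging. Oxygen and ATP decline after excision, but the colon is thin and exposed to air, and fixed timing should make losses similar between groups. Flushing removes contents that could block light. Those few minutes of handling are also short compared with typical mRNA lifetimes, so the subsequent extraction should remain representative.

A change in cell numbers could mimic induction, but epithelial renewal takes days, leaving little scope for expansion in six hours. Total light and normalized mRNA also have different weaknesses: the first depends on tissue amount and substrate delivery, and the second on the reference gene. Randomization and the Hprt check address these, and no obvious artifact would raise both together. Rag-deficient mice retain innate lymphoid cells that make interferon-γ, but there is no particular reason to expect saturated signaling at baseline, and Irf1 will show whether the injection added a response. Regional variation could separate whole-colon light from mid-colon mRNA, although that would tend to weaken agreement rather than manufacture it.

The student should go ahead as planned. Concordant increases would reasonably corroborate each other, since they measure promoter output and endogenous transcript by different methods. The risk of a misleading result appears low, and confidence is fairly high that the design can answer her question for this dose and time.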